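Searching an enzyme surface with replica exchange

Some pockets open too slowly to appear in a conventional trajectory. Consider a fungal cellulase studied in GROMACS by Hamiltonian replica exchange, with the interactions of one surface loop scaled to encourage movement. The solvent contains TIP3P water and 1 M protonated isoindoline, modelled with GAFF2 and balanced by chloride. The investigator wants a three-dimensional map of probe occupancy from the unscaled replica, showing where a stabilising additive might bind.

Such a map depends on a well-mixed supply of probes. Although like charges repel, electrostatic screening at this ionic strength acts over about 3 Å, and aromatic cations may gather into stacks. The free concentration then falls below the nominal value. Accelerating the loop does not remove this attraction between probes.

Begin with a short, uncorrected simulation. Calculate the radial distribution function between aromatic ring centres and follow cluster sizes over time. A strong maximum at 3.5–6 Å accompanied by enduring stacks indicates aggregation. If the probes already mix, leave them unchanged.

Otherwise, construct an uncharged virtual site at each aromatic ring centre, and let pairs of these sites interact through

U(r) = ε[(Rmin/r)^12 − 2(Rmin/r)^6],

where Rmin = 12 Å and ε = 0.0001 kcal/mol. For a GROMACS topology using σ and ε, the equivalents are 1.069 nm and 0.0004184 kJ/mol. The penalty is approximately 53 kcal/mol at 4 Å, 3.6 at 5 Å and 0.4 at 6 Å, becoming negligible farther out.

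Next, restrict the interaction to these sites. Give their atom type zero Lennard-Jones parameters and specify its self-interaction under nonbond_params. Ordinary combining rules would otherwise make the sites repel both solvent and protein. Keep this term identical in all replicas.

Repeat the short simulation and confirm that the stacking maximum has disappeared and the distribution approaches one. Then run production, exclude the mixing period, align the frames on the protein and accumulate the occupancy map. Inspect candidate pockets visually, measure their volumes and, where reference poses exist, dock known ligands with a target RMSD under 2 Å.

The evidence for this correction is confined to short simulations of one probe and force field, so repeat the mixing checks whenever either changes. The repulsion can also hide sites that hold several probes together, and it should be omitted when self-association is itself the question.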